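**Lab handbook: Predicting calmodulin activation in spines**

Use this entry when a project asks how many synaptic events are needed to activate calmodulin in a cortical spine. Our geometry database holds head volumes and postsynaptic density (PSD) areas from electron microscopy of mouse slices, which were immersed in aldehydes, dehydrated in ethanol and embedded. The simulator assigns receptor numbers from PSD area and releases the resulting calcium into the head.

1. **Correct head volumes before simulating.** This processing can shrink heads while sparing PSDs, inflating calcium concentration changes about 1.8-fold and making activation look too easy. Provisionally multiply head volume by 1.81, membrane area by 1.49 and diameter by 1.22.
2. **Keep PSD areas as measured.** Enlarging them too would add about 50% to receptor numbers. Do not apply the head factor to necks either, since they may change in the opposite direction.
3. **Calibrate our protocol, because labs disagree on the effect.** Split tissue from the same mice between our processing and prompt high-pressure freezing with freeze-substitution. Measure roughly 300 random profiles per condition, and find the multiplier k for fixed head areas that minimizes χ² between the distributions. Use √k for head diameter and k^1.5 for volume. Compare PSD lengths separately.
4. **Inspect the fit for each animal.** A mismatch in either tail means that one factor is inadequate.
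5. **Report the activation threshold with and without correction.** Calmodulin responds nonlinearly to calcium, so the simulation must be rerun to see which conclusions change.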